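Matching X-ray spectra from a leaf's zinc hotspots and its background are easily misread as uniform chemistry. A narrow beam gives usable spectra only where zinc is fairly plentiful, which possibly explains why bulk tissue can give a different answer.

Similarly, two negative antibody stains can suggest that mouse tissue lacks a protein that denatured extracts reveal. Both stains require an exposed target, and the protein's shape possibly conceals it. In neither case does adding similar measurements help.

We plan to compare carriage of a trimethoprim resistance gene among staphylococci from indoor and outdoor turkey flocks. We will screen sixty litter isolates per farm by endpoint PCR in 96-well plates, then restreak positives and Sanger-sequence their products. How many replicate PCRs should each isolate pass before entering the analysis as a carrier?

Replication cannot remove a fault common to every replicate. Extra PCRs are like extra beam positions or stains, except that their shared fault is responding to trace template. Such traces can persist through five single-colony passages, inflating prevalence and possibly distorting the comparison.

No number of sequence-verified bands establishes carriage, so spend the replicates as follows.

1. Run replicate qPCRs for the target and single-copy *tuf*, including a verified carrier, a noncarrier and an extraction blank.
2. Calculate efficiency-corrected abundance relative to the carrier, and plot its logarithm.
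3. As a guide, count values near one or above as carriage, and those around 0.001 or below as traces.
4. Test several colonies from intermediate isolates, and genome-sequence ambiguous and representative ones before comparing flocks.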